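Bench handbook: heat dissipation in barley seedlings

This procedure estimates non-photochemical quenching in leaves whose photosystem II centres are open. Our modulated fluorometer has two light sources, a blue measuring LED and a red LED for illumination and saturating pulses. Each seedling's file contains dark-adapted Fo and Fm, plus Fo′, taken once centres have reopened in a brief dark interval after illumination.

A hasty report of Fo/Fo′ − 1 alone would understate quenching at least fivefold in healthy leaves.

1. Accept Fo′ as recorded. It needs rescaling when built-in far-red boosts the measuring beam, but this instrument has no far-red source.
2. Deduct photosystem I background from each value, because it dilutes the change. Measure it, or test values near 30% of Fo.
3. Report (Fo/Fo′ − 1) × Fm/Fo as usual. The last factor accounts for competition from photochemistry, putting the answer on the same scale as closed-centre quenching.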